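A response pushed to its extreme stops reporting changes in whatever drives it. Today's reading gave me an example from courtship. Hybrid male flies given a piece of another species' chromosome can still refuse that species' females outright, probably because several deterrent cues back one another up. Their altered taste shows when they meet intermediate, hybrid females.

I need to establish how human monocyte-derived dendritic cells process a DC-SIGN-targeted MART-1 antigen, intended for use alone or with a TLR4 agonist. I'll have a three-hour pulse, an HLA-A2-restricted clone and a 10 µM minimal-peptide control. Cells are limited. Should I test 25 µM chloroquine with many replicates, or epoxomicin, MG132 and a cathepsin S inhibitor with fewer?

Either design leans on one overpowering stimulus to exclude side effects, and moderate changes seldom register against such a stimulus. My concentrated peptide stands where the always-rejected female does, although the likely reason here is T cell saturation rather than redundant cues. If a drug removed some MHC-I, the control could hold while the antigen response sank, and I'd overestimate the processing block. Replicates would only make that error more precise.

What decides it is a particular, lightly documented fact: this chloroquine exposure can lower surface HLA-A2 with a normal peptide response, whereas the other three preserve HLA-A2. I'll take the panel, using 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, from 30 minutes before the pulse to its end. Peptide diluted to match the antigen response will be my intermediate target, but it can't replace staining HLA-A2 after each drug. I'll assign routes separately with and without 100 ng/ml LPS added alongside antigen, because TLR4 stimulation can bring in a requirement for the proteasome.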